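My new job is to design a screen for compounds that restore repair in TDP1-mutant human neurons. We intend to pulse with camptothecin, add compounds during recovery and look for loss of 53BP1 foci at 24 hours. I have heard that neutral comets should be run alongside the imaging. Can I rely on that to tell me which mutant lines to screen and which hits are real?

Most people would pick the line with the most stubborn foci and call anything that removes them a rescue. That risks both overlooking a severe mutant and rewarding foci loss without repair. Quiescent RPE-1 cells carrying H263A clear most foci, yet on comets at twice the camptothecin dose they fare worse than H493R cells, whose foci stay. Chromosome fragments confirm that H263A retains breaks.

I can trust comets to address the right question, because they measure DNA breakage physically. Whether my neurons will show the same split is something the pilot has to tell me, and agreement in one mutant won't vouch for the next.

I'll therefore test every candidate line and a corrected control with both assays, using one dose and plate format, and sampling untreated cells, washout and 24 hours. Each line's untreated tail moment is its baseline. Adding a compound changes the conditions, so hits will get the paired test too.

I'll run the imaging screen in a defective line where the assays agree, and advance only compounds that also shrink the tails.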